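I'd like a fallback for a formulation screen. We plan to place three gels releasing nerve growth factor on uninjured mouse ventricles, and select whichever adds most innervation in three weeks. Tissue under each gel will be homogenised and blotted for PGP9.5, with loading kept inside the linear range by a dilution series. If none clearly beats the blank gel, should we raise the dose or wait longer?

Most people would blame flat results on saturated bands, but your dilution series covers that. I would question equating one molecule with one kind of cell. Lineages share markers more widely than their first descriptions suggest. A mouse GFAP-CreER line intended for glia, for example, also deletes genes in a few skin vessel cells, unnoticed until someone stains for vessels.

Your unintended population is the muscle beneath the gel. Against its signal, new nerves would barely register, and you could reject a working formulation.

PGP9.5 is UCHL1, an enzyme that cardiomyocytes also make. The estimate is rough, but they account for about 70–85% of it in uninjured mouse myocardium. A 50% gain in nerves would add about 15% at most, and a stronger band could equally come from muscle. The blot can't measure innervation.

Change the readout before the dose or timing, and save tissue now. Section beneath each gel at matched depths, co-stain PGP9.5, troponin T and tyrosine hydroxylase, and rank formulations by fibre area outside myocytes divided by myocardial area.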